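A method that reaches only part of a population makes the remainder easy to misjudge.

In developing mouse cortex, small tracer injections meant to mark neurons projecting to lower brain regions miss the earliest-born group. If all unmarked cells are assigned to the class projecting within the forebrain, the apparent birth order can reverse.

In newly injured mouse hearts, a reporter for fibroblast activation leaves most activated cells dark, probably because it lags behind the protein it represents. Those cells contaminate the supposedly resting sample. In both cases, the misses go unrecognised.

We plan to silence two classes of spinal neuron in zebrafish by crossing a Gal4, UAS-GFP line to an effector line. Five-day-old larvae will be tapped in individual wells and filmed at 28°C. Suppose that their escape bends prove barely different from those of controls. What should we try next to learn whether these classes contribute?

Like the tracer, the driver may skip a class, whose continued activity would make the targeted population look dispensable.

Fly larvae suggest one thing to test. In third instars, a single RRa-Gal4 driver-GFP chromosome can label only the aCC motor neuron, while two also label RP2. Outcrosses are therefore treated as aCC-only, and RP2 work needs homozygotes. Reports vary even in flies, so fish need their own check.

Score labelling and effector expression in each class at five days, comparing one driver copy with two. If two improve coverage, repeat with the driver inherited from both parents and dosage-matched controls.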